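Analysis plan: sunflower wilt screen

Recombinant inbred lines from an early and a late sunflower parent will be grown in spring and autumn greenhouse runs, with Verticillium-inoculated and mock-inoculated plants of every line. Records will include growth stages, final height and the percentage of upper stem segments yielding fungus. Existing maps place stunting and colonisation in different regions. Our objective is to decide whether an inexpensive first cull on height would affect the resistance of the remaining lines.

We will estimate the association arising through development time before approving a cull. Traits with distinct loci can still correlate when each is related to maturity.

For each line, D will be days to maturity in mock-inoculated plants, since infection can alter timing. H will be mean inoculated height divided by mean control height. Colonisation, C, will be scored when each line reaches the same growth stage.

The primary quantity will be P = r(H,D) × r(C,D), the correlation expected from development alone. A positive P would warn that discarding stunted lines may also discard those that best restrict the fungus. This can occur in Arabidopsis, where slow development can accompany both greater stunting and lighter colonisation, but we will assume no direction for sunflower.

The remaining association will be calculated as [r(H,C) − P] / √[(1 − r(H,D)²)(1 − r(C,D)²)], with an interval from bootstrapping lines. Each season will be analysed separately. A remainder near zero will be considered consistent with a developmental explanation, without proving it. If the unadjusted r(H,C) is reproducibly positive, we will score both traits before discarding any line.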